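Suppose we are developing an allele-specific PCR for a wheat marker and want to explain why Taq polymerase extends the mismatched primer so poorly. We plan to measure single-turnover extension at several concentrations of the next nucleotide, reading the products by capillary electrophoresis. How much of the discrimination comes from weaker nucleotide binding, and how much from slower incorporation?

Start with one reversible binding step followed by extension at rate kpol. A steady-state treatment of the bound complex gives

kobs = kpol[N]/(Km + [N]), where Km = (koff + kpol)/kon.

Since Kd = koff/kon, it follows that Km/Kd = 1 + kpol/koff. Release thirty times faster than extension should therefore put Km within about 3% of Kd.

But a hyperbola cannot validate that scheme. Labelled, exonuclease-deficient T7 polymerase adding correct dTTP after a T:T mismatch has both the hyperbola and that fast release, yet Km exceeds the net Kd on a dideoxy primer more than tenfold. The primer change probably explains only part of this.

Taq may behave differently, so its affinity needs an independent measurement. Given a fluorescent binding signal, titrate the dideoxy substrate at equilibrium, matching label, buffer, free Mg2+ and temperature. Begin at Km/50 or lower, correct for inner filtering, and reach a plateau. Agreement within about twofold makes Km an approximate net Kd. Disagreement calls for normal-primer stopped-flow traces fitted together with product formation.

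Our electrophoresis measures only product, so we will express discrimination through kpol/Km and assign no share to binding.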